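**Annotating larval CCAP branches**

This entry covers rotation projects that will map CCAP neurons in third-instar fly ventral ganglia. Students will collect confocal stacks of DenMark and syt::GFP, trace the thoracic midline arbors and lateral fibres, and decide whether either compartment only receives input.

1. Do not score faint midline syt::GFP as input-only, however bright the lateral fibres. These arbors make clear-vesicle outputs. The reporter might favour dense-core vesicles, or it might just be dimmer than nsyb::GFP.
2. Cross separately to both reporters and stain identically for GFP and CCAP, so patterns are comparable.
3. Compare midline with lateral fibres in each larva. Peptide-free stretches showing only nsyb::GFP are candidate outputs.
4. Confirm by immunogold electron microscopy, since vesicles alone do not prove synapses.
5. Because nsyb::GFP also labels incompletely, annotate double blanks as "output undetected."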